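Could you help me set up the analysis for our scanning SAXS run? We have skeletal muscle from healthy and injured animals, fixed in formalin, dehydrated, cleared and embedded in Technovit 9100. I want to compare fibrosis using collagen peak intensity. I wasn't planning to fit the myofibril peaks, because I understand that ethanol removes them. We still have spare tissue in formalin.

Ethanol alone is a poor guide here. Technovit 9100 can abolish collagen peaks yet retain both myofibril peaks at roughly 1.4 times native q.

First, search summed meridional profiles for orders of a 64–67 nm period. If none appear, conclude nothing about fibrosis, and measure collagen in your spare tissue.

Second, locate the equatorial muscle pair around 0.25 and 0.43 nm⁻¹ and fit two Gaussians plus background with wide bounds. Report their spacings as shrunken by processing.

This behaviour is not widely verified, so scan embedded and spare tissue side by side.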